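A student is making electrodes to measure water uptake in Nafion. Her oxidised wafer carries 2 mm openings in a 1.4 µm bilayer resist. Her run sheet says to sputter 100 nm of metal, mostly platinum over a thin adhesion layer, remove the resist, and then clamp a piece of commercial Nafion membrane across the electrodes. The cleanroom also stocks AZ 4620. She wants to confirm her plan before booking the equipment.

Question 1. When might resist ten times thicker than the finished film be too shallow for liftoff?

Answer. It may be too shallow when the film is cast from a dilute liquid. Spun Nafion at 0.3% solids by volume needs roughly 33 µm of dispersion to leave 100 nm. Low steps can remain under liquid until a connected skin develops. Limited practical experience therefore favours 15–20 µm resist, whose wells help isolate pads during drying.

Question 2. Which detail decides whether that concern applies to her wafer?

Answer. The layer being lifted off is sputtered. It builds up from atoms without any solvent, so there is no deep liquid stage. Her Nafion is a solid membrane added afterwards and never meets the resist.

Question 3. What should she do next?

Answer. She should proceed as written. The ordinary comparison of 1.4 µm with 100 nm is valid and gives a comfortable fourteenfold margin, so AZ 4620 is unnecessary. She can sputter, lift off in the standard remover, rinse, and make the routine checks for edge fences and shorts.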